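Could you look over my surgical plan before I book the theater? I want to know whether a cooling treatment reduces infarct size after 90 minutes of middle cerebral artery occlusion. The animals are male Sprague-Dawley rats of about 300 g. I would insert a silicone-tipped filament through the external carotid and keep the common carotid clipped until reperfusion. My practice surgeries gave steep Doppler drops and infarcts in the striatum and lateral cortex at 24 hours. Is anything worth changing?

You are working in rats, and that settles the question of the clip. Carotid closure causes trouble when the posterior cerebral artery has no useful supply from the basilar. That is true of about half of C57BL/6 mice, in which closure can add hippocampal and thalamic infarcts and roughly double the lesion. For those mice, one leaves the carotid open, ties the pterygopalatine artery temporarily, and uses a 1.5 mm coating. Sprague-Dawley rats normally have a well-developed connection to the basilar circulation, so go ahead with your standard operation.

1. Randomize the animals, provide anesthesia and analgesia under your approved protocol, and hold body temperature near 37 °C except during the assigned cooling.
2. Fix the Doppler probe over the middle cerebral territory and record a baseline.
3. Expose the carotid bifurcation, taking care to spare the vagus nerve. Ligate and divide the external carotid to make a stump.
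4. Clip the common carotid and briefly control the internal carotid while you introduce a filament sized for the rat's weight.
5. Free the internal carotid and advance until you feel slight resistance and flow drops steeply. Secure the filament, keeping the common carotid clip on. Apply a flow threshold for inclusion that you have chosen beforehand.
6. After 90 minutes, pull the filament back, tie off the stump, remove the clip, and confirm reperfusion.
7. Slice the brains at 24 hours and have a blinded colleague measure them. Correct for swelling with 100 × (contralateral hemisphere volume − surviving ipsilateral volume) / contralateral hemisphere volume.
8. Compare cooled and control animals on that percentage, using group sizes based on your own pilot variability.

Even in mice, findings on the open-carotid approach vary between laboratories, and they give no reason to redesign a working rat model. Include the posterior slices in your routine reading to verify where your lesions end.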